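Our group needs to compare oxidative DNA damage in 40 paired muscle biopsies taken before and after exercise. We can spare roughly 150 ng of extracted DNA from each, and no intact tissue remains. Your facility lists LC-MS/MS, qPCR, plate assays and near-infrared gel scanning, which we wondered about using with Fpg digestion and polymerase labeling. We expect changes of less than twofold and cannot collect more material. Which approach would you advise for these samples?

I'd advise long-amplicon qPCR with and without Fpg digestion, focusing on mitochondrial DNA, provided it passes a pilot on expendable muscle DNA. It fits your 150 ng, but a change of less than twofold could fall below the detection limit of any of these methods.

LC-MS/MS is the most specific for 8-oxodG but usually needs micrograms of DNA, while 8-oxodG ELISAs generally need more than you have and are less specific. Fpg digestion with infrared labeling is feasible at this input, but extraction nicks add background, and Fpg leaves 3' phosphates that must be removed with endonuclease IV before polymerase can extend. That makes it my second choice.

Quantify the DNA with PicoGreen, then divide about 60 ng between Fpg and mock digestions, starting with 30 to 60 minutes at 37°C and an enzyme dose titrated in the pilot. From each, amplify a roughly 9 kb mitochondrial target in triplicate at about 5 ng per reaction, plus a target of about 100 bp at 1 ng to correct for copy number. This leaves enough for a repeat. A half-input control should give about half the product. The negative natural log of the normalized Fpg-to-mock ratio estimates Fpg-sensitive lesions per amplified strand.

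For the pilot, use identically extracted DNA and create a low-dose damage series with methylene blue and light. Proceed only if untreated DNA shows a measurable Fpg effect and repeat runs are precise enough to detect your expected change across the pairs. Otherwise, try the gel assay on the same series, passing reactions through a P30 spin column before loading, since some dye-dUTP stocks contain fluorescent impurities that run with the DNA and can mask small changes. If both fail, ask about low-input LC-MS/MS on matched before and after pools, accepting the loss of individual responses.

Run each pair together, blinded, and check DNA integrity first, since fragmented preparations amplify poorly. Report the result as mitochondrial Fpg-sensitive lesions, as it won't represent the nuclear genome.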